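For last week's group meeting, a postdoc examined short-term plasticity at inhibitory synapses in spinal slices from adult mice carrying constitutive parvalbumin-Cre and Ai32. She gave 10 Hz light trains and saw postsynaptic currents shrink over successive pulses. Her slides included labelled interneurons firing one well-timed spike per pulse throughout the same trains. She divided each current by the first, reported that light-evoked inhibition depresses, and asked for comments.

Her reading is sound. Shrinking currents can be misleading when the presynaptic cells stop firing partway through a train. That is a concern soon after tamoxifen induction, when Ai32 may need about three weeks to support spiking. It also arises in some populations with lifelong expression, such as Nts-Cre interneurons in unsliced cord, which often drop spikes at just 2 Hz.

Neither concern applies here. Her driver has been active since development, so there is no induction delay to allow for. More decisively, her labelled cells fired on every pulse in the same preparation, under the same light and at the same rate. Lost spikes do not explain the decline, and she has no reason to slow the trains or age the animals.

She should finish in the ordinary way by averaging sweeps for each cell, measuring each current from the baseline just before it, and dividing by the first amplitude. She can then summarize those ratios by animal and report depression of light-evoked inhibition at 10 Hz, showing the spike traces alongside.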